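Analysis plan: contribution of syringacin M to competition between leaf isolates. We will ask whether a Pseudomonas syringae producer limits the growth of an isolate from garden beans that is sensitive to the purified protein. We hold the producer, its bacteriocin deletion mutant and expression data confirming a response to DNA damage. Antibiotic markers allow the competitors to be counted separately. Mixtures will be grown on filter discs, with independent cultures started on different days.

The primary endpoint will be measured after drying and regrowth. Mitomycin C or UV alone could yield a false negative, because the induced protein probably remains inside the producer. Expression data will therefore not count as evidence of release.

Each 1:1 mixture will grow for 16 hours at 28°C on King's B with a 0.5% agar overlay containing 1 mM CaCl₂. Discs will spend 4 hours off the agar at room temperature and about 33% relative humidity, then regrow unrinsed on fresh plates until hour 48. Matching discs will remain undried.

Within each day and treatment, we will compute S = log10(sensitive CFU with mutant / sensitive CFU with producer), and report its mean and confidence interval. Using the equally dried mutant mixture separates bacteriocin action from death by desiccation. We predict positive S after drying and S near zero otherwise.

Because this behaviour is established for only one strain pair, extra discs will verify that drying lowers producer counts roughly 100-fold and that producer and mutant recover equally.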